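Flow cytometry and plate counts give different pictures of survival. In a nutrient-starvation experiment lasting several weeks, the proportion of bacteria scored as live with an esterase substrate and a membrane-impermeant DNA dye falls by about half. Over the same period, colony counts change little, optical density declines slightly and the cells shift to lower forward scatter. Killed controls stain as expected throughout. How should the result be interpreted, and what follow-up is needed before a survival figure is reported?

The most likely interpretation is that most cells survived and that starvation changed their staining. Starved bacteria become smaller and less metabolically active, which fits the lower scatter and optical density and can drop viable cells below an esterase gate set on growing cells. Killed controls show that dead cells are recognised, but not that starved survivors are. A viable but nonculturable state would give the opposite discrepancy.

The follow-up should establish where the missing live events went:

1. Reanalyse the quadrants. A rise in double negatives suggests low esterase activity or debris. Double positives suggest clumps or permeable but possibly viable cells. Events bright for the DNA dye alone are the best evidence of death.
2. Measure absolute numbers using counting beads and a permeant DNA stain in a parallel tube. Trigger on that fluorescence so that shrunken cells aren't lost, then compare intact cells per mL with CFU per mL.
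3. Test recovery by returning cells to nutrients for less time than they need to divide, then restaining. A restored signal with unchanged cell numbers is the quickest direct evidence of a reversible change.
4. Check the plating by examining samples under the microscope and dispersing them consistently. Clumps breaking up or reductive division can hold CFU steady despite some death, as can growth on material from dead cells. Correct for evaporation too.

If the methods still disagree, sort known numbers from each population onto agar to see which form colonies.

Report survival as CFU per mL relative to day zero, with uncertainty from at least three independent cultures, and incubate plates long enough to catch late colonies. Present the flow results separately as esterase activity and membrane integrity. The present data do not support a claim of 50% death.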